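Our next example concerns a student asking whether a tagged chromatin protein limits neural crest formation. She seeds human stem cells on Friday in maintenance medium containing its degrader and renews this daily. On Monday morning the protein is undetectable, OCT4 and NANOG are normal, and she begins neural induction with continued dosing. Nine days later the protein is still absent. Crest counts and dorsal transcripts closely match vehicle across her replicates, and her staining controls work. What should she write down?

She should record a negative result. You would distrust that reading if the degrader had first arrived with the induction medium, because residual protein or lingering chromatin effects can carry cells through an early decision. But look at her calendar. Treatment began on Friday, and the protein was gone before Monday's signal, so the opening hours were covered. She can make the ordinary comparison with vehicle, give the difference and its confidence interval, and report that depletion had no detectable effect on these markers under her conditions.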